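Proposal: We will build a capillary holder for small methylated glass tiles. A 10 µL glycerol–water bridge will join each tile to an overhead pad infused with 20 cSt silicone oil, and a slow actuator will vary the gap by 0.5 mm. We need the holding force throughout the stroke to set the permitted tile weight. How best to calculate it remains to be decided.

Review: The calculation needs a contact angle on a plain surface that shares its liquid with a lubricated one. Lubricant can migrate in such arrangements, but it makes a surface slippery only where it persists as a film. Partial wetting probably leaves a ridge that resists motion.

The tile is the receiving surface here. Treating it as either dry or lubricated would understate its angle range and misplace its contact line, giving an unreliable weight limit. An overhead pad also increases force hysteresis, probably because gravity helps the oil across.

Expect the oil to roughly double the tile's range, from 14° to about 30°, with no advancing or receding plateaus. The pad end will do nearly all the sliding. I would therefore measure angle and radius separately at both ends throughout the stroke, with the pad on top. Obtain the cloaked tension γ by pendant drop, expecting about 50 mN/m against 67 uncloaked. Then calculate F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂), using the angle θ, contact radius R and signed principal curvature radii at the tile. Check this against a force sensor before setting the limit.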